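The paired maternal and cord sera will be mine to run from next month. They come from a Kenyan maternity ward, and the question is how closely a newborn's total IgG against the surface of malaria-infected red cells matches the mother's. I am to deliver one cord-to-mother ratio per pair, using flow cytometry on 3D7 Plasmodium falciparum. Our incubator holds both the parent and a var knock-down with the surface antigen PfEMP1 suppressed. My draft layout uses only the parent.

Does the knock-down belong on this plate? It would if I had to divide the binding between PfEMP1 and other antigens, and then I would need to choose baselines carefully. With exposed Kenyans' sera, the 3D7 knock-down retains around double the IgG seen on parasites deleted for SBP1, the protein that helps PfEMP1 reach the surface. For that job I would add a matched knockout or a lightly trypsinized knock-down and give both shares if they disagreed.

My ratio, however, concerns all surface-binding IgG. An antibody counts equally whether it recognizes PfEMP1 or something else, and no modified line enters the numerator or the denominator. Nothing about the knock-down can move the answer.

So I will use parental cells at the pigmented trophozoite stage and keep each mother and baby on the same plate, at the same dilution. I will subtract the geometric mean fluorescence of uninfected cells from that of infected cells, then remove the malaria-naive control mean. For each reactive mother, I will divide the cord value by hers. The draft layout stands.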